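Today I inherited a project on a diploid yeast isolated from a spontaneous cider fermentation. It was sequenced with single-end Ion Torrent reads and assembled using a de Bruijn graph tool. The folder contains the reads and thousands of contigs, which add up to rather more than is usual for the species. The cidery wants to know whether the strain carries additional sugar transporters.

Simply counting hits could mean counting alleles. If this yeast is around 1% heterozygous or more, fragmentation could inflate the draft by perhaps half while deleting real genes. I am unsure of the magnitude on this instrument, so I will derive expected size and heterozygosity from k-mers, then remap, deduplicate, and call SNPs. Shallow, SNP-poor transporter contigs would suggest redundancy, whereas deep, SNP-rich ones would suggest collapsed copies. Because a tiny parameter change can be responsible, I will rerun nearby values and count genes in a contiguous build that fits those expectations.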